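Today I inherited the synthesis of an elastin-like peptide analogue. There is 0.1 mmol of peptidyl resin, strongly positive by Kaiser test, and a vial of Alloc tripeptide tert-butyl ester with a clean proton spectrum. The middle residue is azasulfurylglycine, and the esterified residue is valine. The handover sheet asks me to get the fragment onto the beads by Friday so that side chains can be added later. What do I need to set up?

My instinct is to cleave the ester and couple tonight. But nothing occupies the sulfonyl-bound hydrazide nitrogen except hydrogen, so activation could leave me mostly with chains extended by one residue instead of three. I need to spend a day putting Fmoc there. Fortunately, Alloc will survive its removal and the later alkylation.

I will use Fmoc-OSu at 1.2 equivalents and sodium carbonate at 1.4 in aqueous dioxane, with one hour at 0 °C and eighteen at room temperature. A column comes next, then ninety minutes in 1:1 TFA/dichloromethane.

My resin calls for 0.125 mmol each of protected acid, DIC and HOBt, in DMF for eighteen hours. Starting from 0.2 mmol of ester should cover the losses. I must cap with acetic anhydride before freeing the nitrogen with 20% piperidine in DMF, twice for half an hour.

Colorless beads will only tell me the amine is gone. With so little precedent, I want LC-MS on a cleaved sample. Any deletion will sit 94 + 99 = 193 Da below the unsubstituted Alloc target.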